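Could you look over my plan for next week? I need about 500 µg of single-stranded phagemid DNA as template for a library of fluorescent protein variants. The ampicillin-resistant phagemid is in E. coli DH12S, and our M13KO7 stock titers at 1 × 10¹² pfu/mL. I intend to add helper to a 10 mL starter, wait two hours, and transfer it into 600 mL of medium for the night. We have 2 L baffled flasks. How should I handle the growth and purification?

Drop the transfer and infect at the final volume. With this host and helper, yield tracks the number of cells initially infected, and diluting afterward can leave no detectable ssDNA. Production may fade as cells divide, though that is unproven.

1. Grow three 200 mL cultures in 2xYT with ampicillin, each in a 2 L baffled flask, at 37 °C and 225 rpm. Fuller flasks aerate poorly. A good flask can exceed 300 µg, so three give you a margin.
2. Wait for an OD600 near 0.6. Infecting at 0.05–0.1 gives several-fold less.
3. Add helper at a multiplicity of infection (MOI) of 3–5, using pfu = MOI × OD600 × 8 × 10⁸ × mL. MOI 3 takes about 0.3 mL of your stock per flask. Extra adds nothing once nearly every cell is infected.
4. Incubate for 30 minutes standing and 90 minutes shaking.
5. Add kanamycin to 75 µg/mL and shake overnight, undiluted.
6. Before purifying, digest the particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K for an hour at 42 °C. On a 0.7% agarose gel, expect a strong phagemid band, perhaps below a faint helper band.
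7. Clear and filter the supernatant, add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, and hold at 4 °C for at least an hour.
8. Pellet the particles, lyse in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
9. Purify by anion exchange, since silica or phenol-chloroform alone gives poor template for second-strand synthesis. Allow one high-capacity midi column per flask, checking its rating. Aim for an A260/A280 near 1.8.

Results differ between labs, so first use step 6 on small cultures of your construct, comparing infection densities at one MOI, and diluted against undiluted cultures.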